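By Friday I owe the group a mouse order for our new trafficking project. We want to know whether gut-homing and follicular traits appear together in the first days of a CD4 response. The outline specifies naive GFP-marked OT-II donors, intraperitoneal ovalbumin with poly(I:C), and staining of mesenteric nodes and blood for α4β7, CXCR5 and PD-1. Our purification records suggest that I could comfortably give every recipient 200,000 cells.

Having the cells is a poor reason to inject them all. My instinct says that a crowd of precursors would get less priming and make less α4β7. In this system, though, a crowd increases the α4β7+ share in the nodes on day 3, and the distortion is gone two days later. I could mistake my own setup for early commitment to the gut.

So I'll order for six groups: 5,000, 50,000 and 200,000 cells, each harvested on day 3 and day 5, with the same immunization throughout. A cheaper pilot confined to day 5 would make every dose look acceptable.

The early comparison has to come from nodes. The smallest transfer leaves roughly a hundred donor cells in a gram of blood at that stage, which won't support phenotyping.

For every marker at each harvest, I'll subtract the 5,000-cell percentage from each larger-dose percentage and attach a confidence interval. I anticipate an α4β7 surplus that dwindles toward zero, though a wide interval won't demonstrate convergence. I shouldn't count on small transfers favoring follicular cells, as CXCR5+ and double-positive frequencies don't detectably track dose.

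Could a surplus reflect slower departure? I'll weigh each terminal bleed and, wherever a subset is countable, divide its donor cells per gram by its donor count in the nodes. I expect matching ratios, which would weigh against that explanation, remembering that death and tissue entry contribute too. Following CXCR5+PD-1+ emigrants would take lymph, because blood can miss them.

Afterward I'll use the fewest cells that give usable counts. For day 5, 50,000 should recover about as many as 200,000. Any large transfer for early blood gets a small-transfer node control and an explicit statement of dose dependence.

The support is narrow and the mechanism open. I won't infer anything about later germinal centers, and a new receptor, adjuvant, route or antigen dose means titrating afresh.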